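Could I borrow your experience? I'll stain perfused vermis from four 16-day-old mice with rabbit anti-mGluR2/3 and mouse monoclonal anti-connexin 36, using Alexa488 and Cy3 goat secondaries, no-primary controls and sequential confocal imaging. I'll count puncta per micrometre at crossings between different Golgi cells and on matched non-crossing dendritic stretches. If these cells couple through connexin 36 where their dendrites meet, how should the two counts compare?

Your anti-mouse secondary will recognise endogenous mouse IgG as well as the monoclonal, so that is the first reagent to consider. Perfusion removes most of it, little enters the cerebellar parenchyma at this age, and your no-primary sections will reveal what remains. Those controls cannot show whether the primary binds another connexin or an unrelated component. However, scattered false puncta would add to both counts and dilute the contrast. To manufacture enrichment, they would have to favour Golgi cell crossings over matched stretches of the same dendrites, which is unlikely. Sequential imaging also makes bleed-through from bright crossings a minor concern.

The fixative does more than preserve the tissue, since prolonged aldehyde cross-linking can mask connexin 36 epitopes. That would reduce counts at both kinds of site, and would erase the comparison only if few plaques remained visible. Keep fixation light and the post-fix brief. Puncta in the molecular layer, where interneurons also express connexin 36, give you a convenient check within each section.

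Finally, the mGluR2/3 label outlines two dendrites at a crossing, which offers about twice the opportunity for chance overlap. Your per-micrometre measure handles this provided you include the length of both. Judge contacts through the z-stack, because dendrites that merely pass above one another will dilute the result.

If the cells couple where their dendrites meet, you should find clearly more connexin 36 puncta per micrometre at crossings than on the matched stretches, which should sit fairly near background. Expect one or a few puncta at positive crossings, many crossings with none, and occasional puncta elsewhere where the partner dendrite is faint or out of the section. The exact ratio cannot be predicted, but your design should show the enrichment, supporting junctions at those contacts without itself demonstrating that they conduct.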